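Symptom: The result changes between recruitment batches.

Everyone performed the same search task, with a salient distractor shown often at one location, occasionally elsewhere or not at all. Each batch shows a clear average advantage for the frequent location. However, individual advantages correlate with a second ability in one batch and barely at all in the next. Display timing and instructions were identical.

Likely causes: Besides sampling error, the advantage S partly reflects how much distractors capture each person, and its reliability may come from a few extreme participants. Simply pooling batches addresses neither problem.

Remedy:

1. Restore the distractor-absent trials. Calculate capture C as rare minus absent response time, and S as rare minus frequent, assigning different rare trials to each.
2. Estimate reliability for S, C and the ability Y over thousands of random within-condition splits, applying 2r/(1 + r).
3. Plot odd against even scores. Flag people whose squared robust distance, from the minimum covariance determinant, exceeds a preset 13.8. Give reliability both ways, because extremes may be genuine.
4. Report rSY and (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)], with intervals, including and excluding those people. Preferably estimate these in a hierarchical model, since noisy capture scores leave some confounding.

Interpretation: A claim about learning must hold after both adjustment and exclusion. Expected correlations cannot exceed √(reliability of S × reliability of Y), so a null says little when S is mostly noise.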